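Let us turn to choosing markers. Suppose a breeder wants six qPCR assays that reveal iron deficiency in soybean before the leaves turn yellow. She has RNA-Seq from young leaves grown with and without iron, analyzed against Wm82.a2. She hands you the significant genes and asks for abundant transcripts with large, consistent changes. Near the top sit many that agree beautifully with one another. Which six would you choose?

Take the top six and you may have chosen the same measurement six times. Scattered through this annotation are dozens of pieces of ribosomal DNA labeled as genes. When one group's libraries retain more rRNA, these pieces rise in unison. They can be abundant, significant and strongly changed, which is exactly what your ranking rewards. Collapsing splice variants won't help, because they occupy separate loci.

So check identity before you rank. Run barrnap on the genome and intersect its predictions with the gene coordinates, or look for matches to nuclear and organellar rRNAs at roughly 90% identity across 100 bases. Count these models separately in each direction. They can approach a third of one side, though that estimate has little evidence behind it, so your own count is what matters.

Now remove them, normalize again and retest. Divide rRNA reads by total reads for every library, and distrust candidates that follow this fraction within a treatment. Choose your six from the rest. Otherwise, the breeder's assay may simply report how the RNA was prepared.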